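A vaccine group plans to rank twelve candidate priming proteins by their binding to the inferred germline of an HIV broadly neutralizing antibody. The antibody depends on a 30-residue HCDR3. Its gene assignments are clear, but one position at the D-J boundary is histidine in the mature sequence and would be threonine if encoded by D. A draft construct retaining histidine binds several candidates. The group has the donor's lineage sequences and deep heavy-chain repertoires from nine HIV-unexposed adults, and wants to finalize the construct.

**1. What should the construct represent, and can the donor's lineage settle the residue?**

It should represent precursors common among future vaccine recipients. The lineage cannot settle this, because it descends from a single recombination event. Other people join the same segments with different trimming, added nucleotides and J contributions, so their usual residue may be neither histidine nor threonine. The draft's binding is no argument for histidine, since a mature residue may help weak candidates pass.

**2. How should the group choose the residue?**

They should let the unexposed repertoires decide. These must be deep, because long-HCDR3 precursors can be rarer than one in a million sequences.

After reverting the clearly templated D and J residues, they write an amino acid pattern from the D motif through the J-encoded end of HCDR3. The pattern keeps the spacing, is anchored at the end, and has a wildcard at the disputed position. Mutated D positions accept either the germline or the mature residue, and the V-D junction is unconstrained. They search 30-residue HCDR3s first and include other long lengths if matches are few.

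Each clonotype counts once per donor, which stops expanded clones from dominating. For all twenty amino acids, frequency equals that residue's count divided by all matches. The most frequent residue goes into the construct, even if the draft's binding is lost.

**3. How far can they trust the choice?**

They should confirm that the winner appears in independent clonotypes across donors, then repeat the tally nine times, omitting a different donor each time. If the winner changes, or counts are sparse or almost tied, they report the choice as uncertain. The evidence for this procedure is narrow and does not establish better priming in people. One construct also misses junctional diversity and may retain mature residues elsewhere. A protein that binds it well can still miss real precursors, so hits need testing against diverse natural junctions.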